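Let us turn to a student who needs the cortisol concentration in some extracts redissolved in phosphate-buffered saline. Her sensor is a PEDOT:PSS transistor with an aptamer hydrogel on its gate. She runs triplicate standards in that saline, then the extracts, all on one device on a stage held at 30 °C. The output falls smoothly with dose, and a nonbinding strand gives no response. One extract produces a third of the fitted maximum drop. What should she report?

She should read it off her standard curve. Before we do the arithmetic, recall when that would be unsafe. Cortisol has no charge, so the transistor sees it through the change in shape of the charged DNA. Temperature alters the shape that the unbound aptamer starts from. Carry a calibration from a cool bench to warm skin, and the response may vanish or change direction although binding continues. You would then have to test across temperatures and calibrate at the one you meant to use.

Now, where were her standards measured? They were on the 30 °C stage, as were her extracts, in the same buffer and on the same device. Her curve already has the sign and scale that apply to her samples, and other temperatures would add nothing to this answer.

So we fit S = Smax·c/(K + c), where S is the signed change from baseline, Smax its limit and K the half-response concentration. Rearranging gives c = K·S/(Smax − S). With S at a third of Smax, she reports K/2, with the uncertainty from her replicates and fit.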